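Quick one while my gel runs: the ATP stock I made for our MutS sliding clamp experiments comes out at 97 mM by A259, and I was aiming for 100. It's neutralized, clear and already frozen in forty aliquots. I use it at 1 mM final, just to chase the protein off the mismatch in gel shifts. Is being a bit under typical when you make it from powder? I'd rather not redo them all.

Yes, that's typical, and there's no need to redo them. ATP powder carries some water, so stocks made by weight often come out a few percent low. A 3% difference is also within the error of the large dilution needed to read the A259.

Used as though it were 100 mM, your stock gives 0.97 mM final. That is still well above what MutS needs to form a sliding clamp and leave the mismatch, so your gel shifts will look the same.

Write 97 mM on the box and keep your usual volumes. The aliquots should last at least a year at −20°C, and longer at −80°C. Just thaw one as needed and keep it on ice while you set up.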